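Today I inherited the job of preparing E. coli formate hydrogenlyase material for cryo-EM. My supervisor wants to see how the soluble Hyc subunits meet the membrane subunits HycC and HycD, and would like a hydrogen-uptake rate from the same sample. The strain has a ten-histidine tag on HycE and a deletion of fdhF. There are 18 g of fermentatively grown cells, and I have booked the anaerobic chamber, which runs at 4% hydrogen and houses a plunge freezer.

My first question is whether the chamber could cost me anything I need. Purification under hydrogen strips almost all FdhF from this complex, so anyone studying FdhF contacts should work in air, where some stays attached. But this strain has no fdhF gene, and there is no FdhF to lose. Air would only lower hydrogen uptake about 20-fold, harm the [NiFe] site and detach some of the membrane arms that I am supposed to image. I will keep my booking and purify anaerobically as usual.

1. I will deoxygenate the buffers and let the resin and plasticware equilibrate in the chamber beforehand.
2. I will sonicate the cells there in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT.
3. Using gas-tight tubes for any spins outside, I will clear the lysate at 4,000g for 15 minutes and collect the membranes at 100,000g for one hour.
4. I will extract the membranes for one hour with 0.5% LMNG, remove insoluble material, and keep 0.005% LMNG in every subsequent buffer.
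5. I will load and wash the nickel column at 50 mM imidazole, then run a gradient, expecting the protein at about 70–300 mM.
6. I will gel-filter without imidazole. If two main species appear, I want the earlier one, because the later lacks HycC and HycD.
7. I will check on a gel that the membrane subunits travel with HycE, using mass spectrometry for doubtful bands. No FdhF band is expected.
8. I will measure the protein yield and assay hydrogen uptake on an aliquot that has never met air.
9. I will concentrate the rest and freeze grids inside the chamber.

In my write-up, I will state that both the map and the rate describe the Hyc complex without FdhF, purified under 4% hydrogen.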